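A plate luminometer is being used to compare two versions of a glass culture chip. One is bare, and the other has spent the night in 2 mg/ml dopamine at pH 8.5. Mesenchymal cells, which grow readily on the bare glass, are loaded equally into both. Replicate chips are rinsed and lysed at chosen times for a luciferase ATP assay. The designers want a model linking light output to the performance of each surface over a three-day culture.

Model attachment and growth as separate terms, because the coating can move them in opposite directions. If n cells are loaded, a fraction a attaches, and these multiply at rate k, then the cell number is N = na exp(kt). With light output q per cell, the blank-corrected signal is S = qna exp(kt).

Write c for coated and u for uncoated. Dividing the signals gives

R(t) = (qc/qu) × (ac/au) × exp[−(ku − kc)t].

Contact with a substantial coating of polydopamine alone tends to raise a and lower k, leaving q similar. R therefore starts above one and crosses it at

t = ln(ac/au)/(ku − kc).

Assuming that better attachment means more cells overlooks the exponential. Since bare glass already retains these cells, the head start is small. Expect a lead for roughly 12 hours and a deficit over 24–72 hours. Only where cells barely attach is the head start likely to be large enough to last.

Measure the terms as follows.

1. Load sparsely, at no more than about 12,000 cells per square centimetre, so growth stays exponential. Keep any protein-grafted chips separate, and vary dopamine concentration and time, since light coatings may have no effect.
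2. Read at 6, 24, 48 and 72 hours, and plot ln R against time. The crossover lies at zero.
3. Obtain N from DNA in parallel chips and calculate q = S/N. Equal q with lower S means fewer cells, which alone does not establish toxicity.
4. Calculate k = ln(final count / initial count)/elapsed time. Doubling time is ln 2/k. Confirm the slowing with EdU.
5. Test adhesion independently by retention after inverted centrifugation at 900 g for 10–15 minutes.
6. Run ATP standards on cell-free chips to detect light absorption or interference, and cross-check with CCK-8. Test free particles too, although a negative result cannot exclude a contact effect.

The slowing is not seen consistently across laboratories, so use a pilot to establish whether ku exceeds kc on these chips.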